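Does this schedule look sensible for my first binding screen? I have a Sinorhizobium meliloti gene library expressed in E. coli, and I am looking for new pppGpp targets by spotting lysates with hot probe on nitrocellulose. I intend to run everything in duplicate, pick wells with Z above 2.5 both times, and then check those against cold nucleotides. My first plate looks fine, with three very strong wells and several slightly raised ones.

I would change one thing: put 100 µM cold GTP in one of those two complete runs. It can help you find binders as well as sort them.

Your three strong wells might be GTPases, which often bind pppGpp. They enlarge the standard deviation, and host proteins add background everywhere. One of your slightly raised wells could be a selective target that stands out once GTP occupies those other sites. Your schedule would throw it away before it ever met a competitor.

Work out (fraction bound − plate mean)/plate SD independently for each run, omitting added controls, and take wells over 2.5 in either. Don't demand both. A hit seen only without GTP probably binds both nucleotides and may still matter, while one seen with GTP is a selective candidate. Compare raw fractions too, since Z climbs whenever the spread shrinks.

This has slim validation and hasn't been compared with plain replication. Check beforehand that GTP reduces empty-vector and GTPase signals but keeps a known selective binder clear of them. Afterward, confirm candidates with purified protein and cold competitors.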